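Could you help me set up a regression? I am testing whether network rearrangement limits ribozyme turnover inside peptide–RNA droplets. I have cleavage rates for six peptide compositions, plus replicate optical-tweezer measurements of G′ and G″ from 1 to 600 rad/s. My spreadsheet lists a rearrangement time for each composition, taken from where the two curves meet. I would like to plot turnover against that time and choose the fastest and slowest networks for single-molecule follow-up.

Recalculate the time column first, because both the regression and your selection depend on it. A crossing approximates the network time only if the fast, conformational mode has comfortably less than a quarter of the slow mode's viscosity. Beyond that, it can report the fast motion, sometimes over ten times quicker. Your apparently fastest network could actually be your slowest.

1. For each composition, fit the original moduli together to G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²]. Share nonnegative viscosities η₀ and η₁ and times τ₀ < τ₁, and weight by measurement error. Accept one mode where residuals and an information criterion support it.
2. Take τ₁ as the rearrangement time. If it approaches or exceeds one second, extend your measurements below 1 rad/s.
3. Regress log turnover on log τ₁, repeating the fits and regression on resampled replicates to carry the uncertainty through.
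4. Choose follow-up compositions whose τ₁ intervals clearly separate.

Assigning τ₁ to the network rests on theory, and composition may also affect catalysis directly, so treat any correlation as suggestive.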